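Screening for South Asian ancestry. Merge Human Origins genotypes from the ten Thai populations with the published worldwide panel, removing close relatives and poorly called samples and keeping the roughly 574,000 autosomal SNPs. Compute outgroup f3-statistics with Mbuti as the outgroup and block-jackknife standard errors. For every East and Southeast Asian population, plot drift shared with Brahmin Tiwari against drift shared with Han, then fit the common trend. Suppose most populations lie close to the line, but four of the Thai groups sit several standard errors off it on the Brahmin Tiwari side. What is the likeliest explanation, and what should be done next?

I start with why there is a line at all. Populations that differ only in how much drift they share with Han within East Asia should have a predictable affinity to Brahmin Tiwari. Drift private to a Thai group does not change its expected outgroup f3, so isolation or a bottleneck would not displace it. A shift of several standard errors points to a different ancestry component.

Could the references themselves be responsible? Drift private to Brahmin Tiwari or Han drops out too, and errors in their genotypes should affect the tested populations much alike. To move just four groups, a peculiarity would have to be shared specifically with them, which largely means gene flow. I therefore doubt that reference choice creates the signal, although it cannot identify the donors as Brahmins.

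I do have to consider what else could move the points that way. Brahmin Tiwari carry substantial West Eurasian ancestry, so European admixture would look similar, while deep ancestry related to the Andamanese could lower sharing with Han. The first would have to be spread through four communities rather than a few individuals. The second is plausible locally, but it mainly reduces Han affinity without adding West Eurasian affinity, so it can be distinguished. Given Thailand's long contact with India, neither is my leading explanation.

My reading is that these four groups most likely carry South Asian admixture. I would check with PCA or ADMIXTURE that it is shared across individuals, then repeat the plot with other references, such as a southern Indian group and Dai. Next I would use f4-statistics and qpAdm to compare an East Asian source alone against models adding South Asian, European or Onge-related ancestry, and to estimate proportions. Finally, I would date the mixture from linkage disequilibrium decay with ALDER, or with haplotype methods.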